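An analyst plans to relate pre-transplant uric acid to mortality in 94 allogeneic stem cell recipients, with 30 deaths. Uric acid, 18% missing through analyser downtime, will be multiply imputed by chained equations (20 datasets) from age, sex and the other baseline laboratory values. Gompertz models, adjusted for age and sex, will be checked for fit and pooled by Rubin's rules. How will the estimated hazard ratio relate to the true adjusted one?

Analyser downtime should remove measurements independently of patients' uric acid or prognosis, so the missingness itself costs precision without introducing appreciable bias.

The imputation does more than fill those gaps. It draws values from age, sex and other laboratory results, but uses neither death nor follow-up time. The roughly 17 imputed values therefore have no relation to mortality beyond whatever those predictors carry. Mixing them with the 77 measured values dilutes any real association. Twenty datasets and Rubin's rules cannot correct this, because every dataset shares the omission, and Gompertz fit checks are unlikely to reveal it.

As a rough estimate, the log hazard ratio will shrink by up to about 18%, so a true ratio of 2.0 would become about 1.8. The loss will be smaller if correlated measurements, such as creatinine, capture some of uric acid's prognostic information. Fitting only 30 deaths may inflate the coefficient slightly, but probably by less than this dilution. Sampling error will be larger than either effect, so an individual estimate could still exceed the truth.

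The estimated hazard ratio will thus tend to lie closer to 1 than the true adjusted value. The analyst should add the death indicator and the Nelson–Aalen cumulative hazard to the imputation model, or use imputation compatible with the Gompertz model. A complete-case analysis provides a useful comparison, since it should be approximately unbiased when values are missing through downtime.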